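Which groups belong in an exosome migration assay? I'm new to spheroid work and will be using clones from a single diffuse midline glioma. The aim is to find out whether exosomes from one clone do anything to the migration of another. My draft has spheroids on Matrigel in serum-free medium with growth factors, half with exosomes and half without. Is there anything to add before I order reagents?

Order GW4869, which reduces exosome release, and expand to four groups. With your draft, sibling exosomes produce no detectable change in migration, even over a week. Yet when GW4869 has slowed these cells, the same concentration of exosomes brings some of their migration back. You could otherwise write off an active preparation.

Start by checking the drug in your recipient clone. A working concentration is 10 µM, and you want to see lower vesicle release with viability preserved. Expect suppression to be variable and incomplete.

Next, set up these conditions together, with replicate spheroids and matched DMSO:

1. The first group receives vehicle alone.
2. The second receives vehicle and donor exosomes.
3. The third receives GW4869 alone.
4. The fourth receives GW4869 and donor exosomes.

Use exosomes at 10 µg of protein per mL and repeat the additions every one to two days. Leave the inhibitor in throughout, including when the exosomes go on. Take a starting image and then one every day, and divide each spheroid's migrated area by its own starting area.

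Read the plate in pairs. Group 3 against group 1 shows the slowing, which appears within two to three days. Group 2 against group 1 shows any response to simple addition. Group 4 against group 3 is the comparison your draft lacks, and it tells you whether the preparation rescues migration. Don't require group 4 to catch up with group 1, because recovery is only partial.

Be precise when you write it up, since rescue does not demonstrate that exosomes drive the movement of untreated cells. If group 4 clearly outspreads group 3, write that the donor preparation supports migration in GW4869-treated recipients.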